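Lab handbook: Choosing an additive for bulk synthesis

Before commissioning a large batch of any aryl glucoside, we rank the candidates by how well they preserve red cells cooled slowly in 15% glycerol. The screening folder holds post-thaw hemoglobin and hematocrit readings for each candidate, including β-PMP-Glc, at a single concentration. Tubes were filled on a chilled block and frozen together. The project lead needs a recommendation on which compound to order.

A ranking taken straight from these readings could reject a useful compound. After chilled preparation, 110 mM β-PMP-Glc can trail glycerol alone by 10–20 percentage points, although 5–10 minutes at room temperature puts it about that far ahead.

1. Rescreen with a 10-minute room-temperature hold before cooling. Stagger mixing so that pipetting order cannot decide the ranking.
2. Bracket this with 0, 5 and 30 minutes, and repeat all times cold, each with a glycerol control. The window is known for only one compound, from one laboratory.
3. Test higher and lower doses, because responses are not proportional. Halving β-PMP-Glc can make it harmful, whereas its bromophenyl analogue works best around 25–35 mM.
4. Rank by post-thaw gain over control, since unfrozen cells can hide the harm. Percent integrity is 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin].
5. Measure methemoglobin before ordering, because intact cells may contain oxidized hemoglobin. Record the winning dose, time and temperature with the recommendation.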